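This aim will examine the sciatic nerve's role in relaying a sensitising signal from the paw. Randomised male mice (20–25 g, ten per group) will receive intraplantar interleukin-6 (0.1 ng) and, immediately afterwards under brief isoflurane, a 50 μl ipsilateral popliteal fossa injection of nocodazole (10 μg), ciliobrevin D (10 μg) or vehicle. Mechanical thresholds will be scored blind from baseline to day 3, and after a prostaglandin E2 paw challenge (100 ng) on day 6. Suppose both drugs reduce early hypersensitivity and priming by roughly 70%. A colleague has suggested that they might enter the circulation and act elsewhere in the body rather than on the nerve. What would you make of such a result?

If I wrongly credited the nerve, what would the vehicle group have missed? It cannot show where the drugs went, so I need to compare local and systemic exposure. Ten micrograms in 50 μl is roughly 500–650 μM beside the nerve. The same dose is only 0.4–0.5 mg/kg, or roughly 2 μM if spread instantly through body water without binding or clearance.

Ciliobrevin D generally needs tens of micromolar to inhibit dynein, so that falls well short. Nocodazole is more potent and harder to dismiss on dilution alone, but gradual absorption, binding and metabolism should lower its free concentration considerably. A systemic explanation would need both drugs to give similarly large effects at these exposures, which I find unlikely.

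Could I instead be seeing a numb or injured leg? Vehicle covers the needle, volume and anaesthetic, while a transient drug-induced block would not mask withdrawal on day 6.

I would read the result as good evidence that microtubule- and dynein-dependent retrograde transport in the sciatic nerve contributes to both early hypersensitivity and the establishment of priming. Giving the same doses in the opposite popliteal fossa would answer the colleague directly, and I would expect it to leave both responses intact.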